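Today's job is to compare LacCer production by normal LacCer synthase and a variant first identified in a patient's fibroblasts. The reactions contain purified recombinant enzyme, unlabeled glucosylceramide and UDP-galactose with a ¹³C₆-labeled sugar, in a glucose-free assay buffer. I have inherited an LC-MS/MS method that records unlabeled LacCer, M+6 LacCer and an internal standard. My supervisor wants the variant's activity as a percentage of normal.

Do the buffer or the mass list need changing? Both would worry me if I were feeding labeled galactose to living fibroblasts. Those cells reportedly label much less when glucose is restricted, possibly because they need it to sustain synthesis. They also convert UDP-galactose to UDP-glucose, which puts most labeled LacCer at M+12.

These tubes, however, contain purified enzyme and both finished substrates. There is no metabolism for glucose to support, and the glucose unit in the product comes from the unlabeled acceptor. Each transfer adds exactly one heavy hexose. The buffer is fine, and M+6 is the right product to measure.

I will run the inherited method, with the singly charged product at unlabeled m/z + 6.02. I will use matched substrate concentrations, include a blank without enzyme and sample at several early times. After normalizing to the internal standard and subtracting the blank, I will fit the linear part of each curve and divide by enzyme amount. The number to report is 100 × variant rate ÷ normal rate, with its variation across replicates.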